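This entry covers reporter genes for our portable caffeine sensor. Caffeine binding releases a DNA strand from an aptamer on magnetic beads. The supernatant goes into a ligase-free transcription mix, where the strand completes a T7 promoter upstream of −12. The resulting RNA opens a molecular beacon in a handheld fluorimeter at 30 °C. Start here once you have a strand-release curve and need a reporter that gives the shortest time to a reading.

1. Design the released strand to complete the template side of the promoter. A template nick at −12 preserves nearly full speed. Sparing the strand that the enzyme reads seems safer, but the resulting non-template nick roughly doubles the wait.
2. Order the docking arm, promoter and transcribed region as one non-template oligo, so that this strand has no break.
3. Anneal a template oligo covering the transcribed region and the promoter through its 3′ end at −12. This leaves the promoter unfinished until the released strand docks stably.
4. Test with at least equimolar activator, so that a shortage cannot mimic slow transcription.
5. Include the opposite nick, an intact promoter and an activator-free blank, sharing one transcript and enzyme batch. The expected ratio has only modest, indirect support and needs confirming locally.
6. Scan DNA up to about 100 nM and polymerase over 1–4 U/µL. Record onset, early slope and half-response time, because exhausted beacon makes fast and slow designs look equal.
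7. Repeat after changing temperature, junction position, promoter or polymerase, since the effect may differ.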